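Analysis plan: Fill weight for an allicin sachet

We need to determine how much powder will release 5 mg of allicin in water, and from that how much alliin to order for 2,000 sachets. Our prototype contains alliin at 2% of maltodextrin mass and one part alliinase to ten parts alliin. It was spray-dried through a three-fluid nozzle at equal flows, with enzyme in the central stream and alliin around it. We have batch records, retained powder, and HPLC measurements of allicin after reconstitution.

We will settle the feed arrangement before calculating fill weight. Central enzyme can forfeit upward of a fifth of the yield, probably because alliin diffuses into the wet core and reacts during drying. Scaling from the prototype would build that waste into every sachet.

1. We will remake the powder with alliin inside and alliinase outside, keeping the loadings and flows, with a 120 °C inlet and an outlet at or below 50 °C. In maltodextrin, the enzyme needs little protection under these conditions.
2. We will dissolve both powders and a matched blend of separately dried ingredients, wait one hour, and assay allicin. Evidence for the arrangement is narrow, so our acceptance criterion is agreement with the blend.
3. Low samples will receive fresh enzyme. Recovery will indicate insufficient active enzyme, and no recovery will indicate lost substrate.
4. Fill weight in grams will equal 5 divided by the accepted powder's yield in mg/g. The alliin order will equal that weight times the formulation's alliin mass fraction times 2,000, plus an allowance for uncollected powder.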